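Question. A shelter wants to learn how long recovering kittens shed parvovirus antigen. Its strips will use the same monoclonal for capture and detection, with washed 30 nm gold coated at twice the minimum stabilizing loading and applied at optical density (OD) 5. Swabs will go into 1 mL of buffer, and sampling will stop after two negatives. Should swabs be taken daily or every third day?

Model answer. Either schedule relies on two reagents claiming the same dwindling material. When claimants multiply and the supply does not, some go without. In a peptide database search, for example, adding doubtful sequences lets them take spectra from the true peptides, which then go unreported.

Here the detector may take the epitopes that the line needs, especially late in recovery when antigen is scarce. Shedding would seem to end early, and daily swabs would only date that false ending more precisely.

Settle the strip before the schedule. On same-antibody tests, increasing either coating or conjugate dose can fade the line, even with washed gold and repetitive capsids, probably through masking. This is not seen in every laboratory, and some strips improve up to OD 4–6. Test 0.5–2 times the minimum loading against OD 0.5–8 at fixed volume, with duplicate blanks and weak positives in swab extract. Take the strongest stable setting with clean blanks, and establish its detection limit by replicated dilutions. Then swab daily if the endpoint is needed to the day.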